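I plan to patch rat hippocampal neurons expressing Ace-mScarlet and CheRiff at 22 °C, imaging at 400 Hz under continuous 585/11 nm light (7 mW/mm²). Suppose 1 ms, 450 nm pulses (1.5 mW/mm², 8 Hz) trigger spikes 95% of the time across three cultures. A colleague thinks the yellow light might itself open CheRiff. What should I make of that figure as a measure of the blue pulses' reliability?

Take it at face value: in your preparation, 1 ms blue pulses at 8 Hz evoke a spike about 95% of the time.

Your colleague's concern would matter if the yellow light opened enough CheRiff to fire the cells or hold them near threshold. It is continuous and nearly five times as intense as the blue, but wavelength works strongly in your favour. CheRiff peaks near 460 nm, and its sensitivity falls steeply on the red side. Your narrow filter passes about 580 to 590 nm, where I would roughly estimate its sensitivity at a thousandth of the peak or less. That makes the imaging light equivalent to something like 0.01 mW/mm² of blue at most, under 1% of the intensity of your pulses.

Nor does that weak activation keep accumulating. The channels close within tens of milliseconds, so any current settles at a small standing level. I would expect a resting shift of a few millivolts at most, whereas a healthy hippocampal neuron typically sits 15 to 20 mV below threshold. Each blue pulse, by contrast, can drive hundreds of picoamps in a well-expressing cell, with the current outlasting the flash. That is what carries the cell to threshold.

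Timing supports the same reading. Steady light cannot by itself produce spikes locked to flashes 125 ms apart, and your electrode resolves that timing independently of the camera. Any appreciable depolarisation would also be obvious in the same recording when the yellow light comes on.

Report the result as 95% spike probability for 1 ms, 450 nm pulses at 1.5 mW/mm² and 8 Hz, measured at 22 °C during imaging, with the number of cells and the spread across your three cultures.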